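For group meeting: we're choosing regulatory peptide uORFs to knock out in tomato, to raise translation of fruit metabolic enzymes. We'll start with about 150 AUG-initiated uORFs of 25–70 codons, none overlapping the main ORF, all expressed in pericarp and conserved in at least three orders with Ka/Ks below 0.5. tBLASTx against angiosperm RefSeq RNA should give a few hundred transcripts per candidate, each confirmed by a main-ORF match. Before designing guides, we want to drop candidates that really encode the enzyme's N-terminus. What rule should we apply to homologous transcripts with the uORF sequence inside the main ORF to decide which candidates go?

The tempting rule is to discard a candidate whenever any homologue carries its sequence inside the main ORF. The concern behind it is sound, because a misassigned enzyme N-terminus would also be conserved and have low Ka/Ks, so those filters cannot protect us. Unrelated tBLASTx hits worry us less, since we require a main-ORF match. Our lack of overlap in tomato is reassuring, though only as far as the tomato transcript is correct.

We also have to consider what we are searching. Most angiosperm RefSeq RNAs are models predicted from genome assemblies, with varying transcript support. A wrong splice junction or an assembly indel can remove a stop codon and join a real uORF to the enzyme. Minor isoforms and lineage-specific fusions can do the same without saying anything about tomato. If, purely for illustration, one record in two hundred were misleading, a candidate with three hundred hits would have nearly an eighty percent chance of showing at least one. A single-hit veto could thus remove most of our good candidates, especially the most widely conserved.

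A raw percentage would be better, but heavily sequenced crops, polyploids and genes with many isoforms would dominate it. A true N-terminus should be joined in frame across most lineages, whereas a true uORF should usually retain its own stop codon. We should therefore give each species one vote, based on the majority arrangement among its closest homologues, and summarise those votes by order.

We'll drop a candidate when in-frame fusion predominates in at least half of the orders containing the sequence, and retain those with only scattered fusions. Our one precaution is to inspect pericarp reads before designing guides for any retained candidate that is fused in tomato or another Solanum species, dropping it if fruit makes substantial fused transcript. The exact cutoff is a judgement, but we are fairly sure that most candidates will fall well to one side of it.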